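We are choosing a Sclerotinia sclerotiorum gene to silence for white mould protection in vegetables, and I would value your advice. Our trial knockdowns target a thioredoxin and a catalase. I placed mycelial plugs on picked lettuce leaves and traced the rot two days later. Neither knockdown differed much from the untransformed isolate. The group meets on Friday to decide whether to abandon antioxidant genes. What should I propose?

Propose postponing the decision until you have a host panel. In the related grey mould fungus, a detached-leaf assay can miss antioxidant defects that are plain on other, intact plants. Whether Sclerotinia does likewise is uncertain, and picked versus rooted lettuce is a useful first check.

Verify silencing, normal unstressed growth and consistency between independent lines. Using equally aged plugs, challenge picked lettuce and attached bean, Nicotiana benthamiana and Arabidopsis in parallel. Repeat three times, with five plants of each and at least three sites per plant for each line.

Count the plugs that start lesions. Subtract the plug footprint from each rotted area, then divide by the parental average for the same host and repeat. Model line, host and their interaction, allowing for repeat and plant. A supported interaction means you should judge targets crop by crop.

To test the mechanism, compare ordinary Arabidopsis with a line unable to activate RBOHD properly. The parent may benefit too, so divide the knockdown/parent ratio on the impaired line by the ordinary-plant ratio. A confidence interval above one supports oxidant-dependent attenuation.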